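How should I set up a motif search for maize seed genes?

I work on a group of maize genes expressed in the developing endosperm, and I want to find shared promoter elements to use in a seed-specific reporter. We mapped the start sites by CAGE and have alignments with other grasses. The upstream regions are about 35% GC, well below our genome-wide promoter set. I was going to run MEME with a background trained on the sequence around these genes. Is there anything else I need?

Sets like yours arise when genes chosen for shared expression also sit in AT-rich DNA, so functional sites are mixed with many chance lookalikes. A background trained on that DNA expects such words, and MEME may pass over a real AT-rich element with modest enrichment.

The most useful change is to run a second, otherwise identical search with a background from all maize promoters. Keep the local run too, since the generic model can miss other motifs. Remove recent duplicates first, start with 200 upstream bases, and merge both candidate lists.

Anything found only with the generic model could be an artifact, so deal with composition next. Compare each motif's count with 10,000 dinucleotide-preserving shuffles. Test proximal counts against an equal adjacent upstream window with a one-sided binomial test at probability 0.5. Test for higher conservation inside sites with a one-sided rank-sum test. Correct for the number of motifs, prefer those passing everything, and inspect position plots for the rest.

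The evidence comes from one mouse gene family, so check that your settings recover known endosperm elements.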